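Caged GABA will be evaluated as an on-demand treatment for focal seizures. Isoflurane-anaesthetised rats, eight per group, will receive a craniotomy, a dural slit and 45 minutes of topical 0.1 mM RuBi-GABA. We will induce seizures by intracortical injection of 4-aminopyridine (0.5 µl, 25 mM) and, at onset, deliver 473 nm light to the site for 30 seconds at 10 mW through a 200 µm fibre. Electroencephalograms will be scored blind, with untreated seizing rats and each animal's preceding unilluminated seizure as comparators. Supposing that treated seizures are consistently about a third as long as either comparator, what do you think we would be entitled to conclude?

Let's list what the cortex encounters and ask what could shorten only the illuminated seizure. The craniotomy, dural slit, bath and isoflurane are present for the preceding seizure too. So is the intact cage, which matters because caged GABA compounds can antagonise GABA-A receptors. That should be slight at 0.1 mM, and if it were inflating our baseline, the unlit seizures would outlast those in untreated rats. Our two comparators agree. Fading 4-aminopyridine could favour the later seizure, but hardly by two-thirds between consecutive events.

Next we have the light, which neither comparator receives. Ten milliwatts through this fibre is about 30 W/cm² at the tip, and over 30 seconds we might expect roughly one or two degrees of local warming. That can alter firing and modestly suppress some neurons. To explain our result, though, it would have to repeatedly shut down a strongly driven seizure focus extending beyond the warmest spot. Warming generally favours seizures, whereas cooling suppresses them, so light alone is an unlikely explanation.

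Finally, photolysis leaves a ruthenium complex alongside the GABA. Could that act on the tissue, or bind our convulsant, since pyridines are good ruthenium ligands? We inject 12.5 nmol of 4-aminopyridine, while a microlitre of tissue holds at most about 0.1 nmol of cage, so sequestration is negligible. We also have little reason to expect the spent cage to inhibit neurons as powerfully as the GABA released with it.

We can therefore conclude that illuminating RuBi-GABA-treated cortex shortens these seizures by about two-thirds, very probably through released GABA. A light-only group would tighten that attribution, and we would expect it to show little effect. This is a sound proof of principle for acute 4-aminopyridine seizures under isoflurane, with efficacy in awake animals or chronic epilepsy still to be established.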